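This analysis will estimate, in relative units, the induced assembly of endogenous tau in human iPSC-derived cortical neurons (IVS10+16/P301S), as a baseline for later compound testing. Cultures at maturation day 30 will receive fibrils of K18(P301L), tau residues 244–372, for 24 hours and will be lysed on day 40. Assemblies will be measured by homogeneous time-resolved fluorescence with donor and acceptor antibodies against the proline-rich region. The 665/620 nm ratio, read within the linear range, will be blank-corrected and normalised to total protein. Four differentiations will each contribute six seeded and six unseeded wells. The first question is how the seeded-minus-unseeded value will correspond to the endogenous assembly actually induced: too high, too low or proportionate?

The straightforward reading is that the seeded-minus-unseeded value will rise in proportion to the endogenous tau assembly induced. Energy transfer requires donor and acceptor antibodies to bind close together, as they do on an assembly presenting many copies of their epitopes. The unseeded wells account for signal from soluble tau and for any spontaneous assembly in this mutant line by day 40.

That reading would fail if the assay also counted the added fibrils. They are aggregated tau, and some will probably remain on or inside the neurons ten days after seeding. Because they are present only in seeded wells, subtraction would not remove their contribution, and the estimate would be too high.

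For this to happen, however, the antibodies would have to bind the seeds. K18 comprises residues 244–372, the four microtubule-binding repeats, whereas the proline-rich region lies upstream, at roughly residues 151–243. The seeds therefore carry neither epitope and cannot bring donor and acceptor together, however much material persists. The neurons' own tau does contain this region, so a seed becomes detectable only when it has recruited endogenous tau, which is the event being measured.

For each differentiation, the mean blank-corrected, protein-normalised ratio of the six unseeded wells will be subtracted from that of the six seeded wells. The four resulting differences will be treated as the biological replicates and reported with their mean and confidence interval. With readings in the linear range, this value will be proportionate to the induced assembly of endogenous tau, in relative units, and can serve as the baseline for compound testing without correction for residual seed.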